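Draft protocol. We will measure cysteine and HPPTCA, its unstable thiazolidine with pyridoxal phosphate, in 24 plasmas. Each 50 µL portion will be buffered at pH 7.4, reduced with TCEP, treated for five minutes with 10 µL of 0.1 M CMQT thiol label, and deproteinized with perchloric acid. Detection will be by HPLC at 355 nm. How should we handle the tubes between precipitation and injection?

Comments. Precipitation removes protein but leaves spare reagent beside the analyte. Whenever a supposed stop leaves a reaction possible, product can accumulate. Sediment samples poisoned with mercury, for instance, sometimes keep converting labelled substrate into carbon dioxide in storage, for reasons unknown.

Your accumulating product is the one you need. CMQT labels HPPTCA slowly after acidification, probably as acid opens its sulfur-containing ring. Early samples would read low, and early calibrators would inflate later results. Cysteine barely changes, so it gives no warning. Please add these steps.

1. After adding 10 µL of 3 M perchloric acid, hold samples and calibrators for five hours at room temperature while the peak develops.
2. Do not chill, neutralize or remove excess CMQT during the hold.
3. Centrifuge at 12,000 × g for ten minutes at 4 °C.
4. Queue the supernatants at room temperature, where the developed peak lasts at least 48 hours.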